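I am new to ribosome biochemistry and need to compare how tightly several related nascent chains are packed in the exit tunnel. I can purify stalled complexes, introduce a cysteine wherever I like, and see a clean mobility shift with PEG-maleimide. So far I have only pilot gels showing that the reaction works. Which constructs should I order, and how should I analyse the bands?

Order a series for every chain, with single cysteines roughly 20, 25, 30, 35, 40 and 45 residues back from the P-site residue. One shared site would be cheaper, but labelling outside the tunnel can differ about twofold between constructs, sometimes with the extended chain lowest. A faint shift alone proves neither compaction nor extension.

Give all complexes the same treatment, such as 1 mM of 5 kDa PEG-maleimide on ice for two hours. After quenching and precipitating peptidyl-tRNA, measure the shifted band as a fraction of both bands, correcting for background.

The decisive move is to treat each chain's own exposed plateau as 100%. Follow its curve inward and record the interval where it sinks below 50%, adding sites if the plateau or floor is missing. The chain with the longer protected stretch is the more tightly packed.

Support for this approach comes from one arrest peptide, so test it with known compact and extended chains in your system. Finally, confirm that unreactive sites gain label after RNase frees the chain.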